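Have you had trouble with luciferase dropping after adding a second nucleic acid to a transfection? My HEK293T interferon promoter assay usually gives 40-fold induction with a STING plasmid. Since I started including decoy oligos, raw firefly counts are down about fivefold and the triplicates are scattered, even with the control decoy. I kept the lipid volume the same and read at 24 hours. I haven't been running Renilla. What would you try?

This is a common problem, and most likely the oligos are competing for lipid, so less plasmid gets in.

1. Restore your original ratio of lipid to total nucleic acid, equalise every well with control oligo, and use master mixes. Try 10, 30 and 100 nM decoy.
2. Add Renilla at about a tenth of the firefly plasmid amount. If both fall, suspect delivery or toxicity. If only firefly falls, the oligos may be inhibiting the pathway nonspecifically, particularly if they are phosphorothioates.
3. Look for rounding or cell loss, and reduce oligo and lipid together if you see it.

Include no-oligo and empty-vector wells, since fold induction may have survived. If counts stay low, transfect the decoy separately, 4 to 6 hours before the plasmids, changing medium between them.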